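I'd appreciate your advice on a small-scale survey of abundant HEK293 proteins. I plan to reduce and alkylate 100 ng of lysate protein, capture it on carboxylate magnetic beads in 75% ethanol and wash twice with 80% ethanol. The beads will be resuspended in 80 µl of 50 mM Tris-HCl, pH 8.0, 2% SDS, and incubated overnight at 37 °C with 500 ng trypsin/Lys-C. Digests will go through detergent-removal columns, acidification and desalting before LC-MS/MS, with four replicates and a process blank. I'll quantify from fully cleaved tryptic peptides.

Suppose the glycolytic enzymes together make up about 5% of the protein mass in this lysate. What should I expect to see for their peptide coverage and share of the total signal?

Your 100 ng contains about 5 ng of glycolytic enzymes, or roughly 10 fmol each, which is ample for LC-MS/MS if they become peptides. The digestion mixture, however, contains 1.6 mg of SDS against only 0.6 µg of total protein. Protein binds about 1.4 times its mass of SDS, so virtually all the detergent remains available, at about 70 mM and far above its micelle threshold.

Trypsin is already impaired around 0.1% SDS. At twenty times that, it should unfold long before it digests such dilute substrate. Lys-C is more tolerant and may make some cuts, but it cannot supply the arginine cleavages. Extra enzyme and overnight incubation are unlikely to compensate, and the detergent-removal columns come too late.

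Your protease also outweighs the sample fivefold. That is secondary here, but in a working digest its autolysis peptides could take a substantial share of the signal.

I would expect very few fully cleaved peptides, with sparse or absent coverage of most glycolytic enzymes and runs that may resemble the blank. Their signal share would be erratic or unmeasurable, and would not reliably estimate 5%. Keep SDS before bead capture, then digest in about 10 to 20 µl of SDS-free Tris with roughly 10 to 20 ng of enzyme. Omit the detergent-removal columns, which lose material at this scale. You should then see multiple peptides from the abundant glycolytic enzymes, together contributing roughly 5% of the human protein signal.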